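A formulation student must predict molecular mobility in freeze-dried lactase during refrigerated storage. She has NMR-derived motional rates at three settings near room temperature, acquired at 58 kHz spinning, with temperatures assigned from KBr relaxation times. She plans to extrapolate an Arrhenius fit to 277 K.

Check both KBr thermometers, T1 and shift, against methanol before extrapolating.

**What could go wrong?** They can disagree by about 10 K, and T1 can enlarge spans by half despite matching the settings, distorting her prediction.

**What should she measure?** She should run KBr and sealed neat methanol under her experimental conditions. Methanol's peak spacing in ppm gives T = 409.0 − 36.54Δ − 21.85Δ² (180–330 K).

**Which scale wins?** Evidence is mixed, so her own check decides. Methanol wins if another span agrees within 1–2 K. Otherwise, she reports predictions from each.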